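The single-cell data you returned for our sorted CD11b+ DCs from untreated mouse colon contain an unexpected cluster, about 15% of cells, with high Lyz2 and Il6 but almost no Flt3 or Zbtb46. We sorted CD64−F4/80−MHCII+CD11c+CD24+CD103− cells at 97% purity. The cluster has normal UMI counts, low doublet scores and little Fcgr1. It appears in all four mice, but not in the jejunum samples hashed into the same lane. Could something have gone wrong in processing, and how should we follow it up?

A processing fault is unlikely. The jejunum shared the lane, the cluster appears in all four mice, and its UMI counts and doublet scores are normal. These are probably atypical colonic macrophages, which express CD11c and CD24 but lack CD64, F4/80, CD88 and CX3CR1. They are rich in Il6 and essentially absent from small intestine. Sort purity only shows that cells match the gate, so 97% doesn't exclude them.

I'd follow up in this order:

1. Check identity in the existing data. Expect Cd14 with little Dpp4 (CD26), C5ar1 or Cx3cr1. Flt3 and Zbtb46 drop out easily, so compare pooled counts per mouse. Confirm that the hashtag calls are clear too.
2. Score Fos, Jun, Egr1 and heat shock genes. A longer colon digest could induce Il6, though it wouldn't readily explain the missing DC genes.
3. Stain fresh colon and jejunum with your panel plus CD14, CD26, CD88 and Ly6C, including FMOs. Exclude CD88+ and Ly6C+ cells, then plot CD14 against CD26. Sort the CD14+CD26− cells and both CD26+ populations for Lyz2, Il6 and Zbtb46 qPCR.
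4. Their lineage isn't settled, so if it matters to your project, use Ms4a3 fate mapping for monocyte descent, or test Flt3L dependence. CCR2 or IRF4 dependence won't settle it, as CD14+ DCs share both.

For now, keep the cluster but analyse it separately, so it doesn't distort your colon versus jejunum DC comparison. In future sorts, collect both CD26+ populations, since dumping all CD14+ cells would discard real colonic DCs.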